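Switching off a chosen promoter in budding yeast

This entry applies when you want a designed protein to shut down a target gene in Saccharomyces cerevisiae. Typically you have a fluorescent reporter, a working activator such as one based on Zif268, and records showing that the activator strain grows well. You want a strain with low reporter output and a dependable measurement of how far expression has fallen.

1. Choose TetR as the DNA-binding domain, even if your Zif268 activator is healthy. This decision matters most. Zif268 fused to Tup1 or the Sin3 C-terminus can give no pickable colonies, even at moderate expression from a centromeric plasmid, whereas the TetR versions grow normally. Chance sites number about 2G/4^L for genome size G and site length L. That means roughly 90 for Zif268's nine bases and essentially none for TetR's 19, so stray silencing is the likely cause.

2. Join TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. Expect repression of around a hundredfold or more. Cyc8 or Mig1 residues 123–504 also work well, while the Sin3 C-terminus is much weaker.

3. Drive the fusion from the HAC1 promoter, because this is enough to silence a strong target.

4. Insert four tet operators into the target promoter. TEF1 accepts this without library screening. Use the modified promoter without repressor as your baseline, since insertions can change expression.

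5. If a zinc finger is unavoidable, build the TetR version alongside it and confirm growth before booking measurements. Weaker or inducible expression is an unproven remedy, and Zif268 with the Mig1 C-terminus can give mixed on and off populations.

6. Test every fusion in the final strain, because tolerance can depend on background. Zif268–Mediator fusions, for example, can slow growth when GAL80 is deleted.

7. Examine single-cell fluorescence, since averages hide escapers. With a plasmid-borne repressor, expect about nine cells in ten or more to be dark. The remainder may have lost the plasmid. Confirm that 50 µM tetracycline restores expression throughout the population.

The growth evidence is limited and qualitative, and off-target binding has not been mapped. It does not rule out longer zinc-finger arrays, other domains or other hosts. Check your own design against an empty vector, looking for colonies within two or three days.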